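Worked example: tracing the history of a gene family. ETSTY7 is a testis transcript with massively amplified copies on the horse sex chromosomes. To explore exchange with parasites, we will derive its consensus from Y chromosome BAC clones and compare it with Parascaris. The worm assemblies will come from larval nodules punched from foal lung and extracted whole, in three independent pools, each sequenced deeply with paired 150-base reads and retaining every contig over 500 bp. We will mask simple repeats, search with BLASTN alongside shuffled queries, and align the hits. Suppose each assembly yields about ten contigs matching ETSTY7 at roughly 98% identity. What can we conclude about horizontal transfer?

I'll start with what goes into the extraction tube. A nodule punched from foal lung contains a tiny larva surrounded by horse lung and inflammatory cells. Extracted whole, it will yield plenty of horse DNA, quite probably more than worm DNA. Nothing described removes those reads, and keeping every contig over 500 bp admits host fragments to the assembly.

How much carryover would I need to explain ten hits? Very little, because ETSTY7 is massively amplified and would reach assembly depth even if single-copy horse sequence barely appeared. With 150-base reads, its copies would tend to collapse into a handful of contigs. Identity of about 98% is also what I might expect between individual horse copies and their consensus. A recent transfer could give that similarity too, but host DNA predicts it without any transfer at all.

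Do the controls help me? All three pools contain horse tissue, so their agreement just reproduces the same contamination. Masking simple repeats and shuffling queries guard against chance similarity, whereas these would be real matches to real horse sequence. Using fillies wouldn't solve it either, since the family is also on the X.

I would conclude nothing about horizontal transfer from these hits, which are most likely horse DNA assembled alongside the worm's. To check, I would map the reads to the horse genome, look for other horse repeats and mitochondrial DNA, and examine the sequence flanking each hit. A proper test needs cleaner material, such as larvae hatched in vitro from decoated, surface-cleaned eggs, shown to lack unrelated high-copy horse sequences. I would then want long reads joining ETSTY7 to unambiguous Parascaris sequence, with the junctions confirmed by PCR in independent worms and absent from horse DNA. Only then would I use phylogenies to ask about transfer and its direction.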